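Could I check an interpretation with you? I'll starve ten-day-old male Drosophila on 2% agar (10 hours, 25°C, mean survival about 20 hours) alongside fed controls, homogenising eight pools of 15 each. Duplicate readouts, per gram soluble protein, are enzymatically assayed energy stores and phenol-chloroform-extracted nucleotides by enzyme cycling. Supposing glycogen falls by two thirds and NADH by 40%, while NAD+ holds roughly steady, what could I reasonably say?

Ten hours is about half the mean survival time, so your flies should be well into their reserves but mostly alive, with the agar supplying water. A large glycogen loss fits that stage.

The first thing I'd weigh is the denominator, because starvation can change soluble protein. To create these falls by itself, protein per fly would have to rise by about two thirds for NADH and triple for glycogen. Starving flies are more likely to lose a modest amount, which would make you slightly understate both decreases. A 10% protein loss, for example, would mean that NADH fell 46% per fly and NAD+ fell 10%. The ratio between the two nucleotides is unaffected, since protein cancels.

The other concern is NADH oxidation during extraction. Because NAD+ is usually the much larger pool, some conversion could lower NADH without visibly raising NAD+. However, phenol-chloroform rapidly removes the enzymes responsible and avoids the acid that destroys NADH. A proportional loss common to both groups would also cancel. You would need recovery to be 40% worse specifically in starved flies, which is unlikely with prompt, cold, matched processing.

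You could reasonably say that ten hours of starvation substantially depletes glycogen and shifts the whole-fly NAD pool towards a more oxidised state, with NAD+/NADH rising about 1.7-fold because NADH falls. That is consistent with a reduced supply of fuel for NAD+ reduction, although it doesn't measure flux. Describe it as the ratio of total extractable nucleotides, since the homogenate combines tissues, compartments, and free and protein-bound pools.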